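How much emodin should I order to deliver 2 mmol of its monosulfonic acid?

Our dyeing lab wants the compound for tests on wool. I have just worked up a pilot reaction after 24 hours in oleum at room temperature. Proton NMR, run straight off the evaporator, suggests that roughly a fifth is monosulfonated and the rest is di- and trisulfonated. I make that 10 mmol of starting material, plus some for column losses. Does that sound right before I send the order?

You would probably be ordering about three times too much, because that fifth is not your final yield. Out of oleum, emodin's sulfonation partly reverses. Both the tri- and the disulfonated compounds turn into one monosulfonic acid, so you need not budget for a leftover disulfonated fraction.

Finish the pilot first. Without neutralizing or rigorously drying it, stir the entire residue in acetonitrile/hexane at room temperature. Run spectra at one and three hours with an internal standard, covering both liquids and any precipitate. For each species, divide a resolved integral by its proton count, then divide by the sum of those values to get its mole fraction. Check that the product rises and free emodin does not appear.

By about three hours the polysulfonated peaks should be gone. Run a silica column in 10:1 ethyl acetate/ethanol, then calculate your order as 2 mmol divided by the fractional isolated yield. Expect to need around 3 mmol. The mechanism has not been pinned down, so monitor the larger batch as well.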